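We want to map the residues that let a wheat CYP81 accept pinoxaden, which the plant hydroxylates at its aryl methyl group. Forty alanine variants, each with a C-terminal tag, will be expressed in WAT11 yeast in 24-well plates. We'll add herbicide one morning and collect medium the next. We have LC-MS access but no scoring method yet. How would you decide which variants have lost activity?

You care about the first step of a possible sequence, but will observe it only after later steps have had a day to act. The evidence for that first step may by then lie entirely in a downstream compound.

Here the initial product is a benzylic alcohol. It can interconvert with the aldehyde, but whatever reaches the acid stays there, regardless of yeast's reductases. Scoring the plant metabolite could make harmless substitutions look fatal, and even leave your wild type blank. For pinoxaden in day-long CYP81 cultures, the acid is the expected product, although nobody has established which enzyme completes the oxidation.

Build your score around the acid at m/z 347.160, and record the alcohol at 333.181 and aldehyde at 331.165 too. These values allow for loss of the ester. Start with wild type and empty vector, confirm the acid by fragmentation or a standard, and check that its probably small peak stands clear of background. Then include both controls on every plate.

Feed tralkoxydim in parallel to see which variants remain functional. Success there doesn't validate a pinoxaden negative, because cultures can reveal one activity and miss another. Retest those negatives in microsomes, and don't let a microsomal blank overrule a confirmed product in cells. Use the culture peaks to establish turnover, and use microsomes with quantified P450 for any claim about a variant's specific activity.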